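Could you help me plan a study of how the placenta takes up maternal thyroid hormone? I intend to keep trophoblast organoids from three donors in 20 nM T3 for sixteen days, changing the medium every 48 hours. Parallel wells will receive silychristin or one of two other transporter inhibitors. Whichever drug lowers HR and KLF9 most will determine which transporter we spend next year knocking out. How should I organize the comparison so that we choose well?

Measure T3 disappearance from the medium alongside those transcripts before you let either choose a knockout. In brain organoids given high T3 in periodic feeds, two to three weeks of silychristin reduces T3 loss yet raises responsive transcripts above T3 alone. Should trophoblast behave similarly, your ranking would put an active inhibitor last. I would not predict the direction in placenta, or for your other two drugs, so settle it in your own cultures.

1. For each donor, set up T3 alone and T3 with each inhibitor, matching tissue amount, volume and solvent. Keep your intended schedule. For silychristin, a reasonable starting point is 100 µM, begun 24 hours before T3.

2. Give each condition an organoid-free partner well containing the same matrix.

3. On day sixteen, collect medium 48 hours after a full change and assay T3 by ELISA or LC-MS/MS. Calculate fractional loss as 1 − (organoid well ÷ partner well), and compare within donors.

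4. Measure viability, HR and KLF9 in those same cultures. Exclude harmful doses, as damaged tissue also consumes less T3.

5. Wherever healthy organoids remove less T3 but expression stays level or rises, drop the demand for lower expression and score by hormone loss.

6. Examine breakdown, since inhibiting deiodinases also spares T3. Run 30 µM iopanoic acid beside the other drugs, starting with six to ten organoids in 4 mL. Measure 3,3′-T2 and 3′-T1 by LC-MS/MS and calculate T2/(T2 + T1). Long-treated brain organoids give about 40% with T3 alone or silychristin and over 90% with iopanoic acid. Provided your references separate too, reduced loss with an unchanged share would tentatively point to transport.

Give knockout priority to the transporter whose inhibitor most consistently reduces T3 loss across donors, in healthy tissue, without an iopanoic acid-like shift in the products.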